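Does a reassuring level mean that the process behind it is normal? After days without enough of a tRNA-charging enzyme, cultured cells can make far less protein while keeping their usual amount of REDD1, a short-lived protein used to monitor synthesis. Nobody knows why.

Similarly, mucus-producing cells grown from the eye can go on staining for mucin when its messenger RNA is gone, possibly because earlier stocks persist. The mechanisms may differ, but both readings mistake a stock for a flow.

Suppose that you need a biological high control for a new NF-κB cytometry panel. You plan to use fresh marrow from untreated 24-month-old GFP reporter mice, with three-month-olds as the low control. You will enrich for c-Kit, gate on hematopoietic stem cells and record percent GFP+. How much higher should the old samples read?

Gated green cells are a stock too, like REDD1 or mucin, and reflect persistence as well as supply. Your high control may actually read lower, leading you to reject a sound panel. This inversion can occur even though basal signaling rises with age, possibly because strongly activated old cells differentiate out of the gate and weakly activated ones stay dark.

We recommend making your controls from paired stem and progenitor aliquots, cultured for eight hours with or without LPS (200 ng/ml) and Pam3CSK4 (1 µg/ml). Doing so at both ages also tests inducibility. Establish basal activity separately, using phospho-p65, Il6 mRNA, IL-6R and TLR4 in fresh cells, and compare replating of GFP+ and GFP− stem cells before explaining any age difference in fluorescence.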